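If you restore the conditions, do you restore the cell? Physiologists recording from primate retina might return it to darkness to check its stability. Yet faint flashes can now give larger responses than at first, probably because the intervening light has loosened a brake in the circuit.

Or take a cancer line kept for several days on little serum. Move it into soft agar with plenty, and it may still form hardly any colonies, for unknown reasons. In both cases, the measurement partly reports where the material has been.

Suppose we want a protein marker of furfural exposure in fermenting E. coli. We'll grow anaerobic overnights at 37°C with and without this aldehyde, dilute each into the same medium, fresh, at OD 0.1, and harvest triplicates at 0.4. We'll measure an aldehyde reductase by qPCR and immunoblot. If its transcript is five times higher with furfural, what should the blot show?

Our cells have also just been somewhere else, and whatever changes slowly will still reflect it. The overnight is our earlier light, our spell in low serum. Here, though, we can name something that lingers. Messages are replaced in minutes, while most proteins have to be diluted by growth, and a quarter of our harvest is overnight biomass.

No analogy gives you the direction. You need to know that treated overnights can clear the aldehyde and relax, while untreated ones accumulate acetaldehyde and can induce the same detoxification genes more strongly. Imagine the control inoculum holds thirteen times its usual growing level, and the treated inoculum just that usual level. Both reach harvest at four times that level. You could see equal bands and discard a good marker.

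So unchanged protein may mean that the control inherited it. The evidence is circumstantial, but neither matching the overnight media nor finding no classic stationary-phase markers excludes it. Blot each inoculum separately, then sample after about eight doublings, preferably using precultures kept exponential. If carryover is responsible, the protein ratio should move toward the transcript ratio.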